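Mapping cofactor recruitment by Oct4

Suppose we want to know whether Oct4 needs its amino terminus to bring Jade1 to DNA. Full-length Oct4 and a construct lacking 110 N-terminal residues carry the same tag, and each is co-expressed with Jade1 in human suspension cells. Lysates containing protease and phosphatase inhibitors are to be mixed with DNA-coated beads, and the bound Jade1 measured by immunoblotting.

The comparison is meaningful only if both baits survive. Ordinary cocktails leave the proteasome largely active, and truncated Oct4 can disappear selectively during cold binding. The deleted region then seems essential, and an input taken beforehand gives no warning.

Include fresh MG-132 at 20 µg/mL, about 42 µM, with the other inhibitors in all lysates and in dilution and binding buffers. Support for this dose is limited to one construct, so test it against DMSO. Blot the entire reaction, with its beads, before and after binding. The ratio of final to initial signal should approach one for both baits and Jade1. If it does not, revise the time or inhibitors.

Use the dimer-binding MORE element, which favors Jade1 recruitment over the simple octamer. Bind for four hours at 4 °C in 100 mM KCl, then wash three times at that salt concentration.

Full-length Oct4 can lower co-expressed Jade1, flattering the truncation. Therefore calculate bound/input Jade1, subtract the corresponding Jade1-only ratio, and compare at similar Oct4 recovery. If inputs differ greatly, add equal amounts of separately expressed Jade1.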